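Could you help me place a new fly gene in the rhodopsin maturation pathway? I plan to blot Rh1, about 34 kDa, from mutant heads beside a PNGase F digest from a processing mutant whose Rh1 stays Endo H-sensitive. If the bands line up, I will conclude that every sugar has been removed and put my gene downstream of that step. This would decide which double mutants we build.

Before choosing crosses, find out whether your gel can tell one sugar from none. Rh1 cut with Endo H keeps one GlcNAc per site and can run slightly above its PNGase F product, although the evidence is thin. That sugar is the likely cause, but PNGase F also turns asparagine into aspartate, and the charge could explain the gap. A gel that merges the products could lead you to misplace your gene.

Digest the Endo H-sensitive Rh1 to completion with each enzyme separately, and match the final buffers. Run untreated extract, each digest and a mixture of the stopped digests side by side, in duplicate. The mixture matters most, since a reproducible doublet shows that the products separate.

If you get one, run the new mutant beside both references and treat it with each enzyme too. A band that matches the PNGase F product and shifts with neither is consistent with having no N-glycan. If the mixture stays single, alignment cannot order the pathway. Confirm complete removal by mass spectrometry before committing to the crosses.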